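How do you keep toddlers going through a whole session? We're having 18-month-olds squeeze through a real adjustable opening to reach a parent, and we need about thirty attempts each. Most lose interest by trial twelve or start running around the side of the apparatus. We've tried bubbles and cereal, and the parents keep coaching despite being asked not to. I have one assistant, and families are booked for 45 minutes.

I'd make each attempt a delivery. Hand the child one ball or puzzle piece to carry through to the parent, who has the chute or puzzle it belongs in. At this age, dropping something down a noisy tube often stays interesting much longer than being handed a treat. Keep the objects too big to swallow but small enough not to affect the squeeze. Have five or six games hidden away and swap every four or five trials, before interest fades, saving bubbles and cereal for the last ten.

Block the route around the side by putting the apparatus against a wall and closing the other side with panels or gym mats. If the opening works in both directions, count the return journey too, with your assistant receiving the child while you set the width. Record direction, and score from video. For children who will only go to their parent, have the parent change sides.

Parents do better with a job than a prohibition. Give them one line, such as "Bring me the ball!", to say identically at every width, and let them cheer after every trial, including refusals. Explain that getting stuck or deciding not to try is exactly what you want to see. Rehearse this during two wide warm-up trials, and flag any coached trials afterwards.

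I'd allow ten minutes for consent and settling in, then three blocks of ten trials at about seven minutes each, with three-minute breaks. That leaves eight minutes spare. Offer an easy, wide opening every fourth trial or so and after any upsetting squeeze, and stop if a break doesn't settle the child.

Some still won't reach thirty, so choose widths adaptively to get the informative trials in early. Try the new routine with three or four children. If most still fade by twenty, fit a hierarchical model that uses partial sessions, or book two shorter visits if you need precise individual thresholds.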